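To catalogue the proteins in basement membranes, the thin sheets beneath tissues, analysts dissolve them with collagenase and trypsin before mass spectrometry. Collagen IV might seem doomed, yet it gives a leading signal, probably from ends that collagenase cannot digest. Damage to most of an object need not silence the portion being detected.

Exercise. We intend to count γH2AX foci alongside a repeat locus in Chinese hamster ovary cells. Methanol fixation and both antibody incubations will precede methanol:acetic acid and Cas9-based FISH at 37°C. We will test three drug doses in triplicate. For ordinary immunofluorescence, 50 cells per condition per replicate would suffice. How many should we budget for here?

Solution. The sample size hinges on how much signal passes through a destructive step. Guessing from the overall damage tends to underestimate what remains. Match acid to collagenase, and attached antibodies to the surviving ends. Budgeting for mostly vanished foci could then waste days of scoring.

The match is incomplete, because collagen brings its own resistant parts, whereas we must supply ours in time. Methanol:acetic acid largely eliminates histone staining if used before antibodies, but in human U2OS cells finished staining can keep its focus counts with no crosslinking. Laboratories disagree on how reliably, and hamster cells need their own test.

Budget provisionally for 50 cells. First compare methanol-only staining with acid before and after staining across the doses, using 1:1 mixture for 20 minutes at −20°C. Acid afterwards should reproduce the methanol-only response. Recheck after FISH, set thresholds on those images because contrast may fall, and adjust cell numbers to the variance you observe.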